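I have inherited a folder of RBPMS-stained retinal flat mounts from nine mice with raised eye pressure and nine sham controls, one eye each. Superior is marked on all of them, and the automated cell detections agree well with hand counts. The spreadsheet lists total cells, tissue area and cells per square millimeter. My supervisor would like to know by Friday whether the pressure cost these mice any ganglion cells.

A quick test on the density column could make damaged retinas look healthy. Ganglion cells are sparse near the rim, and the rim is what gets left behind in dissection. If the hypertensive eyes came out less complete, their averages are weighted toward the crowded interior. Testing totals could err the other way, since discarded cells would look like dead ones. Agreement with hand counts protects me from neither error.

What I need above all is one piece of anatomy that is present in all eighteen eyes.

I'll trace the tissue at a single scale, leaving out the relief cuts, and give each pixel a radius from the optic disc and an angle from the superior mark. The cuts fall differently on every slide and would eat into the overlap, so I have to close them. That means slicing each image into narrow rings, ordering each ring by angle, removing the blank pixels in the cuts, and writing out what remains as a centered row. Detections travel with their pixels. Folds and holes keep their places, flagged as missing.

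Then I'll stack the eighteen masks at the disc and keep only positions valid in all of them. Each mouse gets one number, its cells in that shared region divided by the region's area, and those numbers go into the group comparison.

I don't know how large the distortion is in this batch, so I'll show the original densities alongside. I'll also compare the groups on missing area, taken as the union of the masks minus each mount's area. Before blaming the scissors, I should look for ragged margins, because eye size and shrinkage could differ too. Subtracting the average sham map from each retina will show whether any local deficit recurs.

Friday's summary must say that cell loss beyond the shared region remains untested.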